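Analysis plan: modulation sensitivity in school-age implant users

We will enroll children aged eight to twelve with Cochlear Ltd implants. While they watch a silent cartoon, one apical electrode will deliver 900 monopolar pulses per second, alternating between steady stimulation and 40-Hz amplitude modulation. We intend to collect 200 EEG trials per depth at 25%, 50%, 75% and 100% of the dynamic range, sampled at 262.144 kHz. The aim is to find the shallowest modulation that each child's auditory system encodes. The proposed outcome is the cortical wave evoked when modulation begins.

Every recording will be scored for two outcomes: that onset wave, called the change response, and the steady-state response, which is neural activity locked to the modulation. In passively listening adults with these devices and settings, 200 trials usually yield no change response at 25–75% depth, although about four in five have a steady-state response at 50–75%. This is not established in children, but if it carries over, the proposed outcome alone would understate their encoding. We will therefore begin with a few children.

1. Record 200 trials each at 100% and 50% depth, alternating 2.048-second steady and loudness-balanced modulated segments. Confirm that the child hears the change.
2. Use the mastoid opposite the implant, referenced to Cz, because same-side channels stay contaminated. Interpolate linearly from 100 µs before each pulse onset to 900 µs after.
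3. Reject the 5% of trials with the largest peak-to-peak amplitudes.
4. Apply Hotelling's T² at 0.05 to the modulated segments' complex 40-Hz Fourier coefficients. Separately, low-pass filter at 14 Hz and apply T² to the waveform following modulation onset.
5. Because leftover implant artifact can imitate a steady-state response, record 300 full-depth epochs of 1.024 seconds each at 34, 37, 40 and 43 Hz in every child. Regress unwrapped phase lag in degrees on frequency, and divide the slope by 360 for latency in seconds. Artifact lies near zero, whereas adult neural responses lie at 30–50 ms.

If change responses appear at 50%, we will take both measures shallower. If neither measure gives a neural response, the result is inconclusive and we will test behaviorally. If only a neural steady-state response appears, we will first try reporting its shallowest significant depth as an upper bound on the encoding threshold, without claiming perception.

A reviewer may ask, "Does anyone know why the adults show one response without the other?" The cause is unsettled. Following every cycle may give an advantage over marking a single transition, or the change response may be lost in noise. Both explanations call for the same analysis, so we will score both responses.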